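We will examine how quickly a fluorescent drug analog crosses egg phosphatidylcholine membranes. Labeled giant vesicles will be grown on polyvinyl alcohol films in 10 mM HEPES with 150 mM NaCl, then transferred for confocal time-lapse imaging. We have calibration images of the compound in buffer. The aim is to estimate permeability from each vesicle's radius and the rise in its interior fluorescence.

Only single vesicles without visible defects will enter the analysis, since the calculation assumes that the whole membrane faces the bath. Their supply depends chiefly on lipid load and harvesting. At our salt concentration, vesicles tend to develop as tightly spaced hemispheres anchored to the polymer. The customary tap, adequate in dilute buffer, would dislodge them in clumps.

We will therefore coat each 18 mm circle evenly with just 3.3 µl of 1 mg/ml lipid, about 1.3 µg/cm². After at least two hours under vacuum and an hour in 1 ml of buffer, we will slowly draw up and expel 200 µl just over the surface. Chambers will be neither tapped nor sonicated. Samples will travel by cut tip to wells treated with beta-casein.

Quality will be scored after transfer, with isolated vesicles of roughly 10–100 µm as the target. Clumping will prompt a lower load, while small or tubulated vesicles will prompt gentler handling.

Because support for this procedure is qualitative and limited to DOPC, we will first count single, clustered and defective vesicles from parallel tapped and pipetted pilot chambers.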